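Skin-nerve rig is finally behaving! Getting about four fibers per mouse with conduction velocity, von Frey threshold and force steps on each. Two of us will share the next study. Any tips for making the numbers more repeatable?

The biggest gain will come from making sure you both find, stimulate and accept fibers in the same way. Four per mouse is a workable yield, so I'd freeze the setup and write a one-page protocol.

1. Split every experimental group equally between you, interleave groups across days, and stay blind through spike sorting. Otherwise an operator difference can look like biology.
2. Agree on a search method. A glass rod is quick but favors sensitive units, so use electrical searching if lost sensitivity matters.
3. Fix your classification rules. Usual mouse cutoffs are below 1.2 m/s for C fibers and above 10 m/s for Aβ, with Aδ between. Measure conduction distance for each unit, and require spikes at least three times the noise.
4. Hold the bath at 32 °C, measured beside the skin, with consistent flow, pH and skin stretch. Set a recording window, such as four hours after dissection.
5. Check the stimulator against a balance weekly and after any rewiring. Share one calibrated von Frey set and one rule, such as the lowest filament giving a response in two of three applications.
6. Use the same probe, perpendicular to the most sensitive spot, with the same preload, ramp and hold. Give ascending steps about 60 seconds apart to limit fatigue, and avoid overlapping receptive fields. Count spikes with one script and fixed windows.
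7. If threshold is a key outcome, add a feedback-controlled ramp, such as 0 to 100 mN over 10 seconds, and take the force at the first spike. It depends less on the operator than filaments do, and may catch shifts hidden by their roughly twofold spacing. Don't pool the two measures, and note that slow ramps may not suit rapidly adapting fibers.
8. Plan around mice, because fibers from one animal aren't independent. Six to eight per group is a reasonable start, with more if you divide fibers among classes. Use a mixed model with mouse as a random effect and operator as a fixed effect.

Before starting, both test the same five to ten fibers, alternating who goes first and repositioning the probe each time. That quickly exposes differences in technique.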